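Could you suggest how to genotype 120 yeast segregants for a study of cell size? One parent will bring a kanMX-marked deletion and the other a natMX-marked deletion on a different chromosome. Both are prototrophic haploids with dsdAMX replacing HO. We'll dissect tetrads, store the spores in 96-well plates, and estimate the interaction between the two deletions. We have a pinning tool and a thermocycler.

Sorting progeny by growth always raises the question of whether growth reports genotype faithfully, because misfiled strains blur the contrast between classes. Your marker list brings this to mind, since D-serine calls for dsdAMX can be wrong much more often than antibiotic calls, for unknown reasons. Where that cassette segregates, it needs molecular confirmation.

To do harm, though, there has to be a D-serine call to make. Both your parents carry the cassette at the same locus, so every spore inherits it, and it distinguishes none of your classes.

Use the pinning tool. Transfer the spores to G418 and nourseothricin plates, with both parents as controls, and look for 2:2 segregation of each resistance. Assign the four classes from those plates with your usual antibiotic-marker checks, and go on to the size measurements.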